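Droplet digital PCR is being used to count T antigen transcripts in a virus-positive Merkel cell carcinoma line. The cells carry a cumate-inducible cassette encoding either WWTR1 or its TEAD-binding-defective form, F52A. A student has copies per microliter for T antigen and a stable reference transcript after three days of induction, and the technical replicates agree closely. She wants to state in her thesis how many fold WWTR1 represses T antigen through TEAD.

A quick ratio of F52A counts to wild-type counts would probably overstate repression, however precise the counting. The mutant can raise T antigen in these cells, and the ratio credits that rise to wild-type.

To see why, write the log2 of a reference-normalized count as a sum. An uninduced culture gives b, the baseline of that line. An induced culture gives b + c + e, where c is the general effect of induction and e belongs to the particular protein. Call e W for wild-type and M for F52A. After baselines are removed, two lines supply only c + W and c + M. Their difference is W − M, and neither effect can be recovered alone. If W were −1 and M were +1, a halving would appear as fourfold repression. A third line must supply c.

1. Put GFP in the same inducible vector. Grow all three lines with and without cumate, choosing the number of independent cultures from pilot variance.

2. Collect RNA around day 3, before viability falls, and divide each T antigen count by its reference count.

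3. Check that only wild-type induces CCN1. This confirms the loss of TEAD activity but does not show that M is zero.

4. Cancel b by calculating L = log2(induced/uninduced) within each line.

5. Cancel c by calculating W = L(wild-type) − L(GFP) and M = L(F52A) − L(GFP). Test both two-sided and report both. Fold repression is 2^(−W).

6. Take negative W with zero or positive M as support for TEAD-dependent repression, which may be indirect. Similar shifts suggest a TEAD-independent effect or overexpression stress.

7. Blot for large T around day 6 to check that protein follows RNA.

Expect W near −1. Positive M is plausible, but its cause is unknown and the evidence for F52A comes from one cell line, so her own measurement must establish its size.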